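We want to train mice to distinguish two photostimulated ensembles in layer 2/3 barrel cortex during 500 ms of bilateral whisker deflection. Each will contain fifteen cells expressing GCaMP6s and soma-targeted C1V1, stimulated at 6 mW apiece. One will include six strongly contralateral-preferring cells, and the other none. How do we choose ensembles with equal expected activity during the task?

Your ensembles differ in composition, which matters whenever an effect belongs to only one ingredient: measured over the mixture, it looks weaker and universal. Plasmid editing looks poor in whole zebrafish embryos, probably because untouched cytoplasmic copies dilute edited nuclear ones.

Here, one inhibition allowance averaged over all targets would underrate your first ensemble relative to the second. Mice might then discriminate by strength.

Cells well driven by the whiskers need no allowance, because their responses roughly add. It is the untuned and ipsilateral-preferring cells that lose about 0.1 ΔF/F. Classify candidates on separate trials, add each one's light-only and whisker-only responses, and subtract 0.1 only for those latter classes. Match the ensembles on these predictions, then verify the match with combined trials before training.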